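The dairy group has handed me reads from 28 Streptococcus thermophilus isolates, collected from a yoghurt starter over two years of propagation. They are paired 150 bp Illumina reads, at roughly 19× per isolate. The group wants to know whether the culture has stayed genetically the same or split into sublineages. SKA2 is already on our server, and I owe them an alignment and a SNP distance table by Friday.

My first instinct is to run `ska build` with defaults. But that requires five sightings of each k-mer, and at k=31 my k-mer coverage is at most 19 × 120/150, or about 15. Quality filtering cuts that further, and each site must then survive in most isolates. I could lose over half the alignment's SNPs and wrongly call the starter stable.

So the counts should set my threshold. I'll run `ska cov` at k=31, including the thinnest samples, and inspect where true k-mers overtake errors. The histogram's trough is a more sensitive choice than the suggested cutoff. Then I'll rebuild from reads with that `--min-count`, probably 3, which should leave only about a tenth of SNPs missed, plus an occasional false one.

Next I'll compare `ska nk` totals with genome size, since too few suggests dropout and too many suggests errors or contamination. My loss estimates rest on simulation, so I'll compare distances and missing sites across thresholds. If the sublineages keep shifting, I'll request more sequencing. Depth and threshold both go in the report.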